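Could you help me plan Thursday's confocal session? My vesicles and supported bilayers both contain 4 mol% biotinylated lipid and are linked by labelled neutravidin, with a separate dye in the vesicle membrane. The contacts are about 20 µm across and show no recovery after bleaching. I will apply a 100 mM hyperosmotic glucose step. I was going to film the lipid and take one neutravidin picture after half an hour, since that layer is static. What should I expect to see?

Film both channels from the first seconds, because the neutravidin should rearrange. Absent recovery shows that thermal motion cannot mix the bonds. Blisters stretch them, supplying a much stronger push toward places where the membranes remain close.

1. Keep the 100 mM step. It should open blisters, whereas 25 mM would give almost none.
2. Watch the perimeter. Fractional penetration scales as √(D/(RKΔΠ)), for gap solute diffusivity D, patch radius R, water permeability K and osmotic jump ΔΠ. Your crowded layer slows both solute and water, so expect small, closely spaced blisters around a largely intact centre.
3. Take quick z-stacks. Each lipid dome should coincide with an almost completely dark neutravidin hole, with no strong rim.
4. Outline the expanding contact in every frame, subtract background and sum the linker signal. Use an unshocked vesicle to correct for bleaching. An unchanged sum supports bonds moving intact, and a decline suggests rupture. Conservation has only modest support, so this check matters.

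Interpret the half-hour picture separately, because by then blisters may bud and bonds may break.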